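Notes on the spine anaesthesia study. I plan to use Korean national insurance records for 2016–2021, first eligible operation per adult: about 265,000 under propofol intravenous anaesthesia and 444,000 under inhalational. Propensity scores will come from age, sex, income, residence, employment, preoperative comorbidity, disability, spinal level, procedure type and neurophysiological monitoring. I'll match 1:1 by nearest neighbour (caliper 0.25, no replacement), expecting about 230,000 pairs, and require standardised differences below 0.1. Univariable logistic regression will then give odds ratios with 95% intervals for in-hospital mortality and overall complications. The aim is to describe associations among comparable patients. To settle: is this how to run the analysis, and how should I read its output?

Matching would discard about 35% of patients, which raises the question of whether the loss could create an association. Most of those dropped are surplus inhalational patients, while about 87% of the propofol group remains. Selection uses baseline variables without reference to outcomes, so it mainly changes the population described. With 230,000 pairs, even a mortality of 0.2%, as a rough illustration, would give over 900 deaths. An artefact of matching or sample size is therefore unlikely.

Unrecorded differences matter more for interpretation. Hospital practice, urgency and surgical complexity could influence both anaesthetic choice and outcome enough to explain a modest odds ratio. That limits causal claims, but the stated aim is association.

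The analysis can run as planned. Once standardised differences are below 0.1, univariable logistic regression is appropriate, preferably with standard errors clustered by pair. With inhalational anaesthesia as the reference, an odds ratio below 1 with an interval excluding 1 means that propofol is associated with lower odds of that outcome among matched patients similar on the measured covariates. An interval spanning 1 leaves the direction unresolved. Absolute risks should accompany the ratios, since very small differences can reach significance at this scale.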